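A runner who drinks freely may dilute her urine from 800 to 200 mOsm/kg. Analysts correct for this by dividing metabolite concentrations by osmolality, so a background signal that never dilutes appears to quadruple.

Similarly, ultraviolet light on one face of a mouse's ear adds deep pigment there, while the shaded face unaccountably loses some. Using that face as the control exaggerates the gain. Both calculations credit the numerator with a change in the divisor.

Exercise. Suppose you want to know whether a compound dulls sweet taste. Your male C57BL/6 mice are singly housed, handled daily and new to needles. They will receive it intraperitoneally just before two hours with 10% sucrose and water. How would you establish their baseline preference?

Solution. Preference is also a quotient, and procedures that enlarge its divisor will shrink it. That divisor, total drinking, corresponds to the osmolality or the shaded face. In these mice an unfamiliar injection, even saline, raises water intake while sucrose intake barely moves. Against an uninjected baseline, an inert compound could seem to dull taste.

Unlike the runner's dilution, this disturbance fades with repetition. Record three or four uninjected sessions, then inject vehicle before sessions on consecutive days, right up to dosing, allowing about two weeks. Judge readiness by drip-corrected water intake on injected days. Once it is back in its uninjected range, take the final vehicle sessions as baseline, and keep a vehicle group on the test day.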